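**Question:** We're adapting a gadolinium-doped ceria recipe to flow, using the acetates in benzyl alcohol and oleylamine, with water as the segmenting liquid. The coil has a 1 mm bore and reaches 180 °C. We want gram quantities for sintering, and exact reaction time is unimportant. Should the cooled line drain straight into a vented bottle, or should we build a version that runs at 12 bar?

**Best answer:** Your choice decides whether the carrier can vaporize in a tube that is filling with particles. All-liquid flow looks tidier, but expanding gas can shift material that might otherwise stay behind. At 12 bar your water would remain liquid, so you could pay for pressure hardware and get a reactor more prone to plugging.

Try the bottle first. With undoped ceria, letting the water boil avoids the blockage that the organic feed suffers alone, probably because steam shoves the droplets forward. Neither your doped mixture nor pressurized running has been established.

Start at 2 mL/min of feed to 1.5 mL/min of water, with the outlet fastened behind a hood shield. Check that timed fractions agree in mass and gadolinium content. If yield is steady but low, measure transit with a tracer and lengthen the hot section.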